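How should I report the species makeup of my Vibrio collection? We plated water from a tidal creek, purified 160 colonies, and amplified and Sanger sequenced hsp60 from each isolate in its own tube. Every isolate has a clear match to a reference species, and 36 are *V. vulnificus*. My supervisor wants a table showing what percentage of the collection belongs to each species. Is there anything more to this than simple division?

Divide the number of isolates of each species by 160. That is the right calculation here, and it makes *V. vulnificus* 36/160, or 22.5%, of your collection.

Percentages based on hsp60 need more care when DNA from a whole community is amplified together and reads stand in for cells. In that setting, *V. vulnificus* and *V. cholerae* tend to take more than their share of the reads. Both have the gene on each of their two chromosomes, which may contribute along with primer affinity, and you would calibrate against mixtures of counted cells.

You, however, sequenced each purified isolate in its own tube. The sequence only supplied a name, and an isolate counts once however strongly it amplifies. Applying an amplification correction would put an error into a sound count.

Go ahead with a table of species, isolate count and percentage. Give the medium and incubation conditions in the caption, and label the last column "percentage of isolates", since the collection is what you are describing.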